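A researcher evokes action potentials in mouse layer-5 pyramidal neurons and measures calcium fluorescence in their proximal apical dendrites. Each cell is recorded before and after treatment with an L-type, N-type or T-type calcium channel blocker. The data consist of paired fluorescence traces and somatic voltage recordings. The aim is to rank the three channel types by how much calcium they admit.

A blocker that alters the dendritic spike also alters calcium entry through the channels it leaves unblocked.

**1. If ML218 plus NNC 55-0396 removes about a third of the signal, did T-type channels supply that third?**

That does not follow. These drugs can lower the dendritic spike, which should recruit fewer channels of other types. Report a drug-sensitive fraction, withhold the ranking, and try a chemically unrelated blocker.

**2. Which measurement is missing?**

Each drug needs a voltage recording at the imaging site, because a steady somatic spike can hide dendritic changes. Image a voltage dye at 20 kHz in about 8–10 cells. Compare heights, then align peaks and subtract control from drug to reveal widening. Laboratories disagree about these effects, so test them in your own cells.

**3. Why might N-type block increase calcium, and what comes next?**

N-type channels activate BK potassium channels, which shorten the spike. Losing that brake prolongs other influx. Apply 1 μM iberiotoxin, add the N-type blocker, and compute 1 − (signal with both)/(signal with iberiotoxin). A switch to a reduction supports coupling, though the fraction describes the broadened spike.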